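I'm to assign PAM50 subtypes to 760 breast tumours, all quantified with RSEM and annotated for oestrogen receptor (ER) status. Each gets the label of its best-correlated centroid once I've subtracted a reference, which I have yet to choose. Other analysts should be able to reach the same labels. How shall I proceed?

The customary reference, medians from a random 60% ER-positive subset, would hang everything on one arbitrary start. Precision measured within a run misses whatever that run holds fixed. Repeated peptide simulations can agree on a wrong shape because all are stuck behind one barrier.

My medians would look precise too, but many tumours nearly tie between two centroids. Even with large subsets, about 5% of supposedly settled labels would change on redrawing.

So I'll treat those calls as preliminary. Using all 760, I'll take each gene's mean log2 expression within each subtype, average those means equally, subtract that from the original values and reclassify. That should cut disagreement to about 1%. I'll repeat from ten starting subsets, measure pairwise agreement and flag whatever still switches.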